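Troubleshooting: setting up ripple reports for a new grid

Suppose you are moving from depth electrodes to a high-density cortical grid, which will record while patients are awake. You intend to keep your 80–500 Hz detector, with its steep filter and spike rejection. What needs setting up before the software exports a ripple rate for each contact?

Add a frequency measurement ahead of the export. With macroelectrodes in interictal slow-wave sleep, some 20% of accepted events peak beneath 80 Hz despite both of your safeguards. That figure is unproven for waking grid recordings, but don't presume they are exempt.

Start with about 50 accepted events from each patient. Apply a Stockwell transform to a one-second unfiltered window around each, and examine power at the instant the filtered signal's Hilbert envelope crests. Set the peak search to 60–500 Hz. Leaving its lower limit at 80 Hz makes every event appear to belong in the band. Where mains runs at 60 Hz, clean up line noise first, and regard peaks at the search floor as approximate.

When hardly any fall below 80 Hz, export as usual. When more do, review the full set for low peaks that persist after correction against nearby baseline, show several regular raw cycles over 12.5 ms each, and lack a distinct peak above 80 Hz. As a first remedy, export those in their own gamma column.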